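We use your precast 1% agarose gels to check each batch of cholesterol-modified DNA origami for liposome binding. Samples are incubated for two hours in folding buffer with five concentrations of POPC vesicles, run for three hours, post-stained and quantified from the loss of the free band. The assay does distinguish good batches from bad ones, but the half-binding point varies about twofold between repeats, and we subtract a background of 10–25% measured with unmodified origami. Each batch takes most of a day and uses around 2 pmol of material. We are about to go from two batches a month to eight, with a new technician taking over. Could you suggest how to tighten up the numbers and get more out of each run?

The most useful change is to run a reference batch on every gel and report each half-binding point relative to it. Store it in single-use aliquots. Vesicle concentration is a likely source of your twofold scatter, since extrusion losses vary, so measure each preparation with a Stewart assay, or a phosphate assay in phosphate-free buffer, and use it within a week.

The background probably comes from magnesium holding DNA against POPC. Try removing it throughout, since magnesium in the running buffer can undo the benefit of added NaCl. Spin-filter the origami into 50 mM HEPES, 500 mM NaCl, pH 7.6, make the vesicles in that buffer, and run cold with magnesium-free gels and 0.5× TAE. This doesn't work everywhere, so confirm that the background falls and check folding by AFM or electron microscopy. If the origami deteriorates, try more NaCl, then the least magnesium that preserves it. Keep the unmodified control, and normalise each series to its own lipid-free lane.

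A dye-labelled staple would remove staining variation and should let you load 10 to 20 fmol per lane. Eight twofold lipid steps in duplicate would then use under 0.5 pmol, including lipid-free lanes. Check that cholesterol-driven aggregates aren't already depleting the free band.

For throughput, test whether 30 to 60 minutes of incubation and a 90-minute run give the same answer, then process batches together weekly. For pass or fail decisions, duplicates at three concentrations around the midpoint may suffice.

Before the handover, have the technician run one good and one bad batch on three separate days by both methods, and set acceptance limits from that spread.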